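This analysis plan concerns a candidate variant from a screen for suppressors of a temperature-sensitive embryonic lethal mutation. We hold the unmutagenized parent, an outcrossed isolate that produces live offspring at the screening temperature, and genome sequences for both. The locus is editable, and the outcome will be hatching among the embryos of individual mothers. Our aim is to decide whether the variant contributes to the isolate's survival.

**Rationale.** The recreated variant will be tested at slightly milder temperatures as well as the one used for screening. The isolate was selected as a whole genome and may retain helper variants despite outcrossing. Without them, a true suppressor could leave nearly every embryo just short of surviving. How often this happens is unknown, so we will check it directly.

**Strains.** We will make independent lines carrying the variant in the parent, restore the original base in the isolate, and introduce the variant into wild type.

**Conditions.** A pilot will step the parent down from the screening temperature by 0.5°C at a time until survivors appear. A modest improvement should be visible at that boundary. The main assay will cover the boundary, the screening temperature and each intervening step, since wider spacing could miss the effect. These conditions will be fixed before edited lines are scored, and all will be reported. The parent and isolate will accompany every run. Temperature will be read at the plates, and shifts will begin at the same stage and last equally long.

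**Calculations.** Each mother will contribute one value, the number of embryos hatched divided by the number laid. Strains will be compared within temperatures. If the variant harms wild type, the double mutant will be judged against parental viability multiplied by the viability of the variant alone.

**Decisions.** Loss of rescue in the revertant will establish necessity in the isolate. Rescue in recreated lines only under milder conditions will count as partial suppression, and an advantage for the isolate will suggest further contributors. A match to the isolate at the screening temperature will establish causality without the series. Rejection will require both no effect of reversion and no rescue near the parental boundary. We will require agreement between independent lines and score the cellular defect where feasible.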